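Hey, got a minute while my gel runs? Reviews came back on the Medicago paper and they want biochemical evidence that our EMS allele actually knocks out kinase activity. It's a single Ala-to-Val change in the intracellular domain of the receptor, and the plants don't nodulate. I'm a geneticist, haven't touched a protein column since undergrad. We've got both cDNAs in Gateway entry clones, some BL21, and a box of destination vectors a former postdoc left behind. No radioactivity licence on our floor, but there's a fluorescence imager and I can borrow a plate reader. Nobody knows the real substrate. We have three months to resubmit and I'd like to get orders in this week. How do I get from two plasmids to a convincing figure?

I'd express both intracellular domains in BL21 and compare phosphorylation using Pro-Q Diamond, a fluorescent phosphoprotein gel stain. You need neither isotope nor the real substrate, and six weeks is realistic.

If your entry clones are full length, amplify from just after the transmembrane helix to the stop codon and make new ones. Also mutate the conserved ATP-binding lysine as a kinase-dead control. Sequence all three and look in the box for pDEST15 (GST) and a His-MBP vector. Put all three into both if you can, since a tag can sometimes hide or exaggerate a mutant's defect even when wild type works with either. T7 vectors such as pDEST15 need BL21(DE3), so check your strain.

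This week, order primers, a proofreading polymerase, BP and LR Clonase, a donor vector, the matching resins, ATP, myelin basic protein, lambda phosphatase and the stain. Check that your imager can excite near 532 to 555 nm and read near 580 nm.

Grow 500 mL of each to an OD600 of 0.6, induce with 0.2 mM IPTG overnight at 18 °C, and purify on loose beads, with no column needed. Incubate 1 to 2 µg kinase with 2 to 5 µg myelin basic protein in 50 mM HEPES pH 7.5, 10 mM MgCl2, 2 mM MnCl2 and 1 mM DTT, with and without 200 µM ATP, for 30 to 60 minutes at room temperature. Stain the gel with Pro-Q Diamond, then Coomassie for loading. Those two panels, quantified over three independent preps, are your figure.

Active receptor kinases often phosphorylate themselves inside E. coli, so wild type may light up without added ATP. That is useful evidence if the dead control stays dark and phosphatase removes the signal.

Test wild type first, because some nodulation receptors, notably NFP, are pseudokinases. If it's insoluble with GST, carry on with the His-MBP fusion and name the tag in your conclusion. If staining is weak, use ATP-gamma-S with PNBM alkylation and a thiophosphate ester antibody. Should your allele retain some activity, run a time course and report the reduction, using ADP-Glo on the plate reader if you need rates. If it's dead with one tag but active with the other, report both rather than calling it a knockout, and compare the proteins with tags removed if your constructs have a protease site.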